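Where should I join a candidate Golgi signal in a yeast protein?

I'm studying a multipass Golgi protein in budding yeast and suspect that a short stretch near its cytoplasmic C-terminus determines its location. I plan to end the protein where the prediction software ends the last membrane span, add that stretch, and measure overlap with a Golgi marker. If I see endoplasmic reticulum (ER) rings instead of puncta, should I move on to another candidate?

Best answer: Look just past the predicted helix for a native lysine or arginine, and make your join after it. Dropping that residue makes a working motif look inactive in tailless rhodopsin in wild-type mouse rods. Whether your yeast protein behaves likewise is unsettled, but keeping one codon is a cheap way to remove a possible confound.

Build the flush truncation and a short native stub containing the basic residue, each with and without your candidate. Add a fifth version with alanine replacing the basic residue ahead of the candidate. Use a small N-terminal tag, and measure the Golgi fraction of total signal against full-length, untargeted and ER-resident references. Count partial recovery as rescue.

Rescue with only the basic residue tells you to keep it. Rescue with alanine too tells you to optimize spacing, while failure of both calls for restoring more native tail. To claim sufficiency, repeat the key constructs and references in a strain deleted for the endogenous gene.

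Keep your candidate for now, and build those five versions before screening another.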